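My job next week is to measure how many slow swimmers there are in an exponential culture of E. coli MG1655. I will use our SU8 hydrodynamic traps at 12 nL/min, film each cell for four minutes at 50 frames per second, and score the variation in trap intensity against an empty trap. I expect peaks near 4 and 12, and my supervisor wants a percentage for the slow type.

I cannot just count the peak near 4. Cells in these traps switch between vigorous and weak motion, so that peak will include good swimmers that happened to be mostly quiet while I filmed. I will slide a 5-second window over each occupied stretch, omitting entry and exit, and plot SD(window)/SD(empty trap), SD being the standard deviation. Any low scorer that climbs to the high level is no persistently slow cell. My supervisor will get the percentage that stay slow for the four minutes and, separately, the percentage of time spent slow.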